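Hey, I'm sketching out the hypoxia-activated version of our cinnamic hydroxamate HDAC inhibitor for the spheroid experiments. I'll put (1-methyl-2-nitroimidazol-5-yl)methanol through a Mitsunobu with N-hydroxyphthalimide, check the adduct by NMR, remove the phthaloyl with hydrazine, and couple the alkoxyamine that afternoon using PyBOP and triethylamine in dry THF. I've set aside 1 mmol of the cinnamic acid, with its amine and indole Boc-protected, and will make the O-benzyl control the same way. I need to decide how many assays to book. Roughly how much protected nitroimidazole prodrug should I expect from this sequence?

This sounds like a doubly Boc-protected panobinostat analogue, so 1 mmol corresponds to roughly 0.7 g of protected prodrug, and an ordinary coupling would give 300 to 450 mg. That arithmetic depends on actually having the free alkoxyamine in the flask.

The Mitsunobu worries me little, since the alcohol is primary, N-hydroxyphthalimide is a good partner, and NMR will confirm the adduct. The Boc groups remove the competing nitrogen nucleophiles, and PyBOP should activate a cinnamic acid readily. But the last structural check comes before hydrazine, and the benzyl control says nothing about whether the nitroimidazole survives from there.

That is where the two series differ. A 2-nitroimidazole is electron-poor, open to nucleophilic attack and nitro displacement, and easily reduced, while hydrazine is both a strong nucleophile and a potential reductant. Reduction is precisely what triggers cleavage of this methylene to oxygen bond. Even after clean deprotection, I would have a small, polar molecule carrying both a reactive aminooxy group and an electrophilic ring, which could decompose on concentration or be lost in workup. Phthalhydrazide could precipitate reassuringly either way. Coupling that afternoon helps with slow decay, but cannot rescue material lost during its release.

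I cannot be sure of the mechanism, but I think failure at this stage is more likely than a normal yield, even with the benzyl compound working beautifully. The fragile intermediate is also avoidable, because the same bond can be made by O-alkylating the Boc-protected hydroxamic acid with 5-(chloromethyl)-1-methyl-2-nitroimidazole and base.

From the sequence as written, I would budget for essentially no usable prodrug, from zero to a few milligrams. I would keep that route for the benzyl control, make the prodrug by alkylation, starting with about 0.1 mmol and expecting a modest yield, and book the assays once that product is isolated.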